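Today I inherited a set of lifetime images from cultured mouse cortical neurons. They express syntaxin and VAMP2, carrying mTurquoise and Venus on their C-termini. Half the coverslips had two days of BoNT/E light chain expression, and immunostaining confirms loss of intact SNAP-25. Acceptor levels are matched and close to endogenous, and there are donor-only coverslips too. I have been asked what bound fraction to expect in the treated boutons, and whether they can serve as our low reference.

My first question is whether anything these probes can see would survive the treatment. Silenced boutons make a bad zero when the tags are N-terminal, because the two uncleaved SNAREs stay associated there, probably as binary complexes promoted by the active zone. That leaves roughly 10–15% bound after the shafts have gone quiet.

These tags are on the C-termini, though. Before fusion they sit on separate membranes, and they come close enough for FRET only in post-fusion cis complexes. The persistent pool is invisible to them. Two days without exocytosis is long enough for the cis complexes to clear almost entirely.

So the straightforward expectation holds, and treated boutons should be near background, as should their shafts. I will fit two exponentials with incomplete decay included in the model, take the normalised fast amplitude as the bound fraction, and compare the groups directly. I will use the treated boutons as the low reference, with the donor-only coverslips showing the fitting floor. No allowance for residual bouton binding is needed.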